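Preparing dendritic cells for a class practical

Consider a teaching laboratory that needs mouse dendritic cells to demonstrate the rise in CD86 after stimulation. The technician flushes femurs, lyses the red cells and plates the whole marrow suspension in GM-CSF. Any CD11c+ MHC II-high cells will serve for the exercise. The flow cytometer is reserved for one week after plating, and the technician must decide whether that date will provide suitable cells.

The marrow here goes into the dish unsorted, so it retains its monocyte-dendritic cell progenitors. These produce dendritic cells quickly in GM-CSF, peaking by about day 7, and the familiar harvest at days 6–9 mainly captures their progeny. The reservation is therefore appropriate.

A different calendar is needed when the aim is to obtain dendritic cells specifically from granulocyte-monocyte progenitors. Their output peaks after the second week, so a culture seeded with those purified cells should be planned for three weeks. Whole marrow contains them too, but the class has no need of their particular descendants. The early wave supplies what the exercise requires.

The technician should follow the ordinary method. Replace half the medium with fresh GM-CSF medium on day 3 or 4. Around day 7, allowing time for stimulation, collect floating and loosely attached cells by gentle pipetting and leave the adherent macrophages behind. Since the suspension remains a mixture, stain for viability, CD11c and MHC II, and compare CD86 on dendritic cells from stimulated and unstimulated wells.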